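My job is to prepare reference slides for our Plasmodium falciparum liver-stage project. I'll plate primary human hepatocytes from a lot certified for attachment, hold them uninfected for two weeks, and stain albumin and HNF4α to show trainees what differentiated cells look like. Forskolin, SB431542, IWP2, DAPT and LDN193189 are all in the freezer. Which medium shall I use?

Thawed cells often fail to stick, but the certificate answers that. Reaching for the five-compound cocktail in a malaria project gives me more pause, because a recipe optimised for one readout can disappoint on another. This one preserves hepatocytes yet supports falciparum schizonts poorly, despite three individually helpful ingredients, and no one has established why. For growing schizonts, I would pick additives singly by their effects on the parasite.

That mismatch needs a parasite in the well, and mine will never contain one. Differentiation is my whole endpoint, and it is exactly what the complete mixture is known to maintain. I'll use all five at the standard maintenance doses, feed as usual, and fix at two weeks.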